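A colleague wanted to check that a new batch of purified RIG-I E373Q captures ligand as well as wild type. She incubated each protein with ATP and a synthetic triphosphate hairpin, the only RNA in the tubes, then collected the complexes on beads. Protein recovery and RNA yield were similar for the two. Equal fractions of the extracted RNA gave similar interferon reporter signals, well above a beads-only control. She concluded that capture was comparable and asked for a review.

Her reading is sound. Hydrolysis-deficient RIG-I causes trouble when it has to find viral ligands amid abundant host RNA, as in an infected cell. There it apparently becomes trapped on host duplexes, and the RNA recovered with it is essentially non-stimulatory. In her tubes, the hairpin was the only RNA. Nothing could occupy the protein in its place, so recovered RNA and reporter activity can both be read as ordinary measures of capture.

I would finish the analysis in the usual way.

1. Subtract the RNA recovered on beads alone from each yield, so that nonspecific sticking is not counted as binding.
2. Divide each corrected yield by the amount of protein recovered. The mutant value divided by the wild-type value is the relative capture, which her measurements put near one.
3. Subtract the beads-only reporter signal, and convert the remainder into hairpin equivalents using a dilution series of the same hairpin stock. Confirm that both samples fall below the plateau, since saturated wells can hide a difference.
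4. Correct those equivalents for the fraction of eluate transfected and for recovered protein. The resulting ratio should agree with the one from RNA yield, because both eluates contain the same molecule.
5. Repeat with independent binding reactions, and report the ratio with its spread, along with the hairpin and ATP concentrations.

She has no need for ribosomal RNA profiles or a correction for host RNA, because none was present. There was also no infection whose extent could differ between samples.

With those routine details recorded, she can state that this batch of E373Q captures the hairpin about as well as wild type under her assay conditions. That answers the question she asked, and the batch can go forward into her work with purified components.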